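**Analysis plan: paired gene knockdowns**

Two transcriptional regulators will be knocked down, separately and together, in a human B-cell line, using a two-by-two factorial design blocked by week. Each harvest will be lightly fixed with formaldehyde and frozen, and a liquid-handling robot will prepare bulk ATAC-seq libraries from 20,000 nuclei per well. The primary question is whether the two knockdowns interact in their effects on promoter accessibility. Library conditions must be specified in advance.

Tagmentation will be programmed at 55 °C. The conventional 37 °C is better for native nuclei, but in fixed human B cells, 55 °C raises transcription start site (TSS) enrichment about 1.5-fold. It also increases mitochondrial reads, which the sequencing budget will cover. Quality review will combine TSS enrichment, mitochondrial fraction and fraction of reads in peaks, since the last alone misses the gain. Every well in every block will receive 30 minutes at 55 °C before crosslink reversal, and the interaction will be estimated from the resulting promoter counts.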